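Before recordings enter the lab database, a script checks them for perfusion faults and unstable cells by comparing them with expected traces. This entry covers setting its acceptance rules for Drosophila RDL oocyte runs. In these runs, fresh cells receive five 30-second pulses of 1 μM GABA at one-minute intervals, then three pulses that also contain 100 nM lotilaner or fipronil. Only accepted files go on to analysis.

1. Never reject a file merely because current grows when an antagonist arrives. Allosteric antagonists can potentiate at first, so a rule based on gradually increasing block would discard valid lotilaner runs and bias everything calculated afterward.
2. Judge cell stability from the five drug-free pulses, since the drug cannot have affected them.
3. Convert each later peak and end current to a percentage of the matching value in control pulse five. Evaluate pulses singly, because a rise and a fall can average to no effect.
4. Give each drug its own template. Lotilaner's should crest around 130%, finish that pulse a little above control, and then show peaks around 70%. Fipronil's should lie below control from its first pulse. Avoid building templates from preincubation curves, which omit lotilaner's overshoot and predict too much early inhibition.
5. Send mismatches for human review, because cells vary widely and the evidence behind the lotilaner template is slim. If you suspect a perfusion artifact, run the pure inactive enantiomer, which should stay within about 10% of control.
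6. Restrict the template to these conditions. Preincubated cells should not overshoot, and other receptors, isoxazolines or GABA levels require their own recordings.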